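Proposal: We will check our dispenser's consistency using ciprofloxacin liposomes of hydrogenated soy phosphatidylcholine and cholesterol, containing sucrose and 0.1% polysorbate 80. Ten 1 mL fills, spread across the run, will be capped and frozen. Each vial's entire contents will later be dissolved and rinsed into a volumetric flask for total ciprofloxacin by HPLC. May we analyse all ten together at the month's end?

Review: Postponing the assay puts a freeze between preparation and measurement, which matters whenever the answer depends on a sample's physical state. These samples may well change. Sucrose does not protect such liposomes from agglomerating with polysorbate 80, for reasons unknown. Even the compatible polysorbate 20 and Brij 30 yield mainly a burst, followed by release at about half the unfrozen rate. A release study would be compromised.

Your question, though, is how much drug entered each vial, and that is fixed before freezing. Because you dissolve the whole contents, free, trapped, crystalline and clump-bound drug all reach the same flask. Keep the formulation, assay the ten vials in one session, and report their mean and relative standard deviation as usual.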